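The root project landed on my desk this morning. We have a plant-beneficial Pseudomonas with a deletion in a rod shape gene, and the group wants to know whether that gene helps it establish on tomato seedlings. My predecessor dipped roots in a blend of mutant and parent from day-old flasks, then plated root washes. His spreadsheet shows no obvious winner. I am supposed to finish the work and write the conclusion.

Those flasks were presumably stationary. If this mutant loses its shape only while growing, he tested it at its most normal. I can't count on the root to reveal the problem, since the worst stress might come on arrival, before any division. I'm borrowing that idea from limited gut evidence, and it may not hold for plants, so I should check directly.

First I'll photograph both strains during and after growth in our inoculum medium. A shape difference that comes and goes would make his result especially doubtful.

The essential job is to dip one set of seedlings in an exponential pair and another in a stationary pair. Each strain gets its own growth curve to set the harvest. I'll handle the dips identically and equalize them by colony counts, since odd shapes can mislead the spectrophotometer.

Each plant's index will be its recovered mutant/parent ratio over the plated ratio of its dip. I'll compare log indices between sets, with broth competitions alongside to spot ordinary slow growth. Until then, I can write only that stationary inocula showed no clear defect.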